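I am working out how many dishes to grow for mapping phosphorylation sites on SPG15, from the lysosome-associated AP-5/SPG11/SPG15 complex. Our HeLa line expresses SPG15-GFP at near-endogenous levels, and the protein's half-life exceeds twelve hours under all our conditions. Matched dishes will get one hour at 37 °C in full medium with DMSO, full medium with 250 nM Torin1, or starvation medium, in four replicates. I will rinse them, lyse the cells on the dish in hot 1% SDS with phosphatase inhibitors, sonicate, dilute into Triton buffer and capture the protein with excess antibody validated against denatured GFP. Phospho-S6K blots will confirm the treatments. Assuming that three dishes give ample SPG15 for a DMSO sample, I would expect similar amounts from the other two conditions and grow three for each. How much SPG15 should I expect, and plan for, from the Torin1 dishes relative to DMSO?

One hour leaves little room for the amount of SPG15 to change. Torin1 suppresses translation and induces autophagy, but your half-life exceeds twelve hours in every condition, which already allows for any faster degradation. Even if synthesis stopped completely, you would lose less than 6% of the protein. Cell number will hardly diverge either, since HeLa cells take about a day to double.

Could you recover a different fraction of what is there? Inhibiting mTORC1 or starving cells can change how proteins associate with lysosomes, and with a gentle extraction, a complex that bound more tightly could be discarded in the pellet. You, however, are dissolving whole cells on the dish in hot 1% SDS and sonicating. That should bring cytosolic and membrane-bound SPG15 into solution alike, so its location at harvest should have little bearing on yield. The same step rapidly stops proteases and, together with your inhibitors, phosphatases.

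Capture looks equally even-handed. Many GFP reagents need the folded protein, but yours is validated against the denatured form, is in excess, and will meet the same diluted detergent in every sample. Partners that might mask the tag in one condition will have been stripped away, and phosphorylation of SPG15 is unlikely to affect an antibody that binds GFP.

Individual phosphopeptides may well become scarce after Torin1, but that is the change you are looking for. Sites that the drug removes can be mapped in the DMSO samples, and the unmodified SPG15 peptides in each run will show whether comparable protein went in. Growing extra Torin1 dishes would add work and unbalance a matched design without correcting any foreseeable loss.

I would expect essentially the same amount of SPG15 from Torin1 as from DMSO, roughly 95 to 100%, with any difference probably smaller than the scatter between your pull-downs. I am fairly confident of that, and the reasoning holds for starvation too. Grow three dishes per condition per replicate, making thirty-six in all.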